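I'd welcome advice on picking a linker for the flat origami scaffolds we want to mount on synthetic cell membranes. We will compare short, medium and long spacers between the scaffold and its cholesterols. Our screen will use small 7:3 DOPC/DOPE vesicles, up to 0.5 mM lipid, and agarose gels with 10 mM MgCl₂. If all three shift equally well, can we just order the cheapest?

A quick reading could declare all three linkers good when none is anchoring. With magnesium present, origami itself can stick to these vesicles. The evidence isn't quantitative, and what one lab sees another may not, so check your scaffold first.

Run it without cholesterol at zero and 0.5 mM lipid in your current buffer, adding no NaCl. Repeat with magnesium removed everywhere. For that, use a 100 kDa filter to exchange scaffolds into 50 mM HEPES, 500 mM NaCl, pH 7.6, and make the vesicles in it too. Run a 1.5% agarose gel in magnesium-free 0.5× TAE for 1.5 hours at 65 V, surrounded by ice water. Confirm the fold with AFM and one sharp lipid-free band.

Why would bare DNA stick at all? The likeliest explanation is that Mg²⁺ bridges it to lipid headgroups, although a gel cannot prove that mechanism.

Keep your current buffer if the control doesn't shift there, and seek another cause if it shifts in both. If it shifts only with magnesium, choose your linker from the magnesium-free screen.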